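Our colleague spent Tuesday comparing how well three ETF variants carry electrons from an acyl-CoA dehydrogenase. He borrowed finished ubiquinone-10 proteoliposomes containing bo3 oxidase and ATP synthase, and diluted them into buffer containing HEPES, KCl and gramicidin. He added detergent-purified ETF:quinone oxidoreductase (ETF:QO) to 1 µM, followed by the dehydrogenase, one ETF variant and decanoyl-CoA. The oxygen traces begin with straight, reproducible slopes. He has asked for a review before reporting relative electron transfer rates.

The assembly is suitable for this measurement. Adding detergent-purified ETF:QO to finished vesicles is a concern when the result depends on a proton gradient. At around 0.5 µM and above it can impair ATP synthesis, probably by making the membrane leaky. Experiments that measure ATP therefore call for incorporating it with the oxidase and synthase before detergent removal.

His buffer, however, contains gramicidin. The vesicles are uncoupled in every run, so there is no gradient left to lose, and the ATP synthase contributes nothing to his readout. ETF:QO binds membranes spontaneously and transfers electrons when added this way. He can keep the vesicles and finish in the usual manner:

1. Confirm that the electrode was calibrated at the assay temperature, using air-saturated buffer and a zero-oxygen standard.
2. Check that all runs used the same amounts of vesicles, gramicidin, ETF:QO, dehydrogenase and substrate, with the ETF variants at matched concentrations.
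3. Fit the initial straight portion after decanoyl-CoA addition, and subtract the slope recorded just before it.
4. Run a blank without ETF, and subtract any substrate-dependent uptake that remains.
5. Halve the concentration of the fastest variant and confirm that its rate falls roughly in proportion. If it barely changes, another component is limiting, and the comparison should use less ETF.
6. Divide each corrected rate by that of the reference ETF, and report the mean and spread of the replicates.

The report should describe these values as relative electron transfer rates, measured by oxygen consumption under uncoupled conditions. That is the question he set out to answer, and direct addition of ETF:QO serves it well.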